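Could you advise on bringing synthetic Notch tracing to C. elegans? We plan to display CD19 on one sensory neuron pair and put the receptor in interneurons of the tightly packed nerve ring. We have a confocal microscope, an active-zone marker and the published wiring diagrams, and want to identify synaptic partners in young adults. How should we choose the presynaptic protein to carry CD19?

With that marker to hand, it would be natural to choose by where each fusion sits. But your claim will concern what it activates, and a normal picture can conceal failure at a stricter task. In ageing flies that fly badly, a membrane stain can show full-length nerve branches whose synapses are deteriorating.

Your equivalent would be beautiful puncta from a ligand that also triggers neighbouring processes. In a crowded nerve ring, that could turn many bystanders into apparent partners.

Neurexin fusions can do this in the fly antennal lobe, labelling non-partners despite clear active-zone enrichment, probably through residual ligand elsewhere on the axon. Other labs' findings are mixed, and for worms I can only suspect it.

Let a labelling test choose. Begin with synaptobrevin and syndecan fusions, which can be selective in flies. From the wiring diagrams, pick established partners and interneurons that touch your donors without receiving synapses from them. Confirm receptor expression in both sets. A usable fusion should label the partners and leave the others at the background of ligand-free worms. Repeat that test whenever you change the ligand dose.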